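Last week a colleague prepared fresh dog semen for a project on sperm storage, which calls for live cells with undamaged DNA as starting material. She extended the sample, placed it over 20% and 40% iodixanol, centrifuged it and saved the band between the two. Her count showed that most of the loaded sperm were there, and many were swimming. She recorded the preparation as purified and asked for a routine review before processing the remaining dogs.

High recovery does not show purification. In stallions, dead and DNA-fragmented sperm float on 40% iodixanol alongside intact ones, and it takes a layer of about 30% (1.163 g/ml) to divide them. Her band may be a similar mixture, and loading the semen within the 40% would not be expected to help. She needs an intermediate density, calibrated for dogs because the horse values rest on limited evidence and may not transfer.

1. Dilute 60% stock with isotonic buffer to prepare single layers spanning 20–60%. Spin extended semen over each and count the sperm that pass through. Choose as the cushion the lowest concentration at which passage levels off.
2. Test lighter layers, measuring DNA fragmentation, viability, motility and morphology above and below each. Find the concentration that holds up good sperm while letting damaged sperm sink. This is the loading concentration, and it is the choice that matters most.
3. Choose a still lighter top layer that good sperm sink through but light, malformed sperm float on. For horses, the top, loading and cushion concentrations are 20%, 30% and 40%.
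4. Dilute semen 1:1 with warm extender and add stock to reach the loading concentration. An equal volume of stock gives 30%.
5. In a 15 ml tube, stack 2 ml of cushion, 2 ml of semen mixture and 2 ml of top layer.
6. Centrifuge at room temperature, starting with 1,000 × g for 20 minutes.
7. Lift off the surface band, then collect the product from the interface between the top and loading layers. Sample the cushion band separately.
8. Repeat the four quality measurements on all bands and the original semen. Multiply each band's volume by its concentration and divide by the sperm loaded to obtain recovery.

She should proceed with the other dogs once the middle band improves on the starting sample and damage is concentrated in the lowest band. A considerably smaller yield is the expected cost of that selection.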